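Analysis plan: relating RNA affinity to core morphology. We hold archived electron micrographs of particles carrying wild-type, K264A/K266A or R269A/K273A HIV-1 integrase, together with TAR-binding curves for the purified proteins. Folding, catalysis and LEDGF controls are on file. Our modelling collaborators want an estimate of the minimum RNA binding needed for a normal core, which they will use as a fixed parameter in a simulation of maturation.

Before fitting any threshold, we will measure each C-terminal domain's binding to INI1/SMARCB1 (residues 183–304) and TAR in parallel. This host protein needs the same integrase residues as RNA, an overlap our existing controls cannot reveal. For each partner, retained binding will be (mutant − background)/(wild type − background). Only mutants that lose RNA binding while keeping INI1 binding near wild type will inform the threshold. We expect both double mutants to impair the two interactions similarly. If so, we will report that the shared surface matters and supply no RNA-specific parameter.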